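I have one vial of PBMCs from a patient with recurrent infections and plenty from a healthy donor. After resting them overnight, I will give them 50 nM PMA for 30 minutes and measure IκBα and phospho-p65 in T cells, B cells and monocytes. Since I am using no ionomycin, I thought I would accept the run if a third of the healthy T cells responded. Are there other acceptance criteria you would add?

Change that criterion first, because essentially all healthy T cells should respond. PMA reaches IκB kinase through protein kinase C, so the ionomycin requirement you know from cytokine work does not carry over. Accepting a third could let a technical failure pass and make your patient's cells look defective.

1. Rehearse with healthy cells, using vehicle, your PMA dose and 100 ng/mL ultrapure LPS in separate tubes for 30 minutes at 37°C.
2. Require PMA to lower IκBα and raise phospho-p65 across the entire T and B cell populations. Judge movement against each lineage's vehicle peak, allowing for overlap.
3. Validate monocytes with LPS. They are not expected to respond robustly to PMA here.
4. If a substantial group of T cells stays at baseline, try fresh PMA and check the bath temperature and fixation.
5. Thaw the patient's vial once those controls work, and process healthy cells beside it.

This pattern has been characterized in only a few healthy people, so use the rehearsal, ideally with additional donors, to establish normal shift sizes.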